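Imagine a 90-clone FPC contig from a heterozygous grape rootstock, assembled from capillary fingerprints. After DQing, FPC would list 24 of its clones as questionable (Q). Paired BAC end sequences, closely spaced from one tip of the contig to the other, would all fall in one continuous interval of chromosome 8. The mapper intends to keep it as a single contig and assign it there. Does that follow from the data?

It does, as the origin of each measurement shows. FPC groups clones by shared bands, and marks a clone Q when its bands fit the consensus badly. The Q fraction here, 24/90 or about 27%, therefore describes fingerprint fit. End sequences locate clones independently of that fit.

Trouble arises when clones from separate chromosomes share bands strongly. In grapevine they can join before end-merging, stay Q-rich through DQing and hold at 1e-60. Experience differs among labs, so using Q fraction to queue unexamined contigs calls for a local check that those at 20% or above are more often chimeric than low-Q ones of matching size and anchor count.

Now consider what such a join predicts. Some portion of the contig would anchor to a second chromosome, or would lack anchors and so go unseen. Here anchors cover the entire length and trace one unbroken interval, which excludes both outcomes. Whatever produced the Q clones, and even if the internal clone order needs refining, there is nothing to split. Keep the contig joined and assign it to chromosome 8.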